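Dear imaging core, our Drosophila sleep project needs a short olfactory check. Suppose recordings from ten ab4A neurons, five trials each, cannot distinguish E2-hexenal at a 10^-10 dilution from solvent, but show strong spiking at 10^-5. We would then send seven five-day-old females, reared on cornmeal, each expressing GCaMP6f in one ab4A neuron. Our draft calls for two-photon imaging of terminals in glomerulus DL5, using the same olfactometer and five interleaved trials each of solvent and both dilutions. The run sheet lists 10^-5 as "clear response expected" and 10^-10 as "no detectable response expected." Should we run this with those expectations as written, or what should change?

The pairing of odorant, neuron and glomerulus is sound: ab4A expresses Or7a, responds strongly to E2-hexenal and projects to DL5. Strong spiking at 10^-5 should be readily visible with GCaMP6f. Using the same olfactometer removes most delivery differences, and interleaved solvent trials should expose carryover or movement artefacts. Nothing about the age or diet is troubling.

The weaker prediction needs a closer comparison of the two measurements. Sensillum recording samples one neuron, whereas glomerular imaging usually pools dozens, so a response invisible in single cells can emerge in the population. Here, however, each fly expresses the indicator in only one ab4A neuron. The imaging therefore samples seven neurons over 35 trials per condition, against ten neurons over 50 trials electrically. There is no pooling advantage, and GCaMP6f is unlikely to resolve a small rate change on top of spontaneous firing better than direct spike counting does.

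Could the terminal nevertheless report something absent from its own spike train? Unlabelled sister neurons still converge on DL5, and terminals receive input from local circuitry. That input is mainly presynaptic inhibition, however, and there is little reason to expect enough excitation at such a low dose to create a measurable calcium signal. Amplification through convergence would chiefly appear in projection neurons, which you are not imaging. Inhibition might trim the response at 10^-5 but should not abolish it.

Both methods could share a loss of odorant to tubing at extreme dilution. That would matter for a claim about absolute sensitivity, but your sheet predicts only what is detectable with this apparatus, and the high dose demonstrates that each preparation responds.

Run it as written. I am confident of a clear response at 10^-5 and reasonably confident of no detectable response at 10^-10 in these singly labelled terminals.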